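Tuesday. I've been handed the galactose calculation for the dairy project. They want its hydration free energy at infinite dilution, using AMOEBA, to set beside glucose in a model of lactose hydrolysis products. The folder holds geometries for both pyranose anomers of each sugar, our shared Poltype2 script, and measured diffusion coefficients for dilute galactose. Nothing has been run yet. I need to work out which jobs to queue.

A quick run would probably make my glucose baseline about 4–6 kcal/mol less negative than the usual experimental figure. The standard recipe cuts hydroxyl oxygen quadrupoles to 0.6–0.7, an adjustment borrowed from small alcohols. That weakens the lone-pair description, and glucose pays at five hydroxyls. For dilute glucose I should use full values. Galactose is untested, so I have to establish its setting myself.

First, I'll derive multipoles in Poltype2 by grid-based distributed multipole analysis, since my expected values assume that scheme.

Second, and most important, I'll read the finished files against the raw multipoles. If the script slipped in 0.7, I'll divide each component of those quadrupoles by 0.7. Hydrogens get no added scaling. Glucose runs at 1.0, while galactose gets two sets, at 0.7 and 1.0.

Third, I'll find the free energies of removing electrostatics in vacuum (A), electrostatics in water (B), and van der Waals interactions in water (C). Hydration is A − B − C. Each case needs three replicates, as bootstrap errors would flatter me.

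Fourth, I'll combine glucose as 0.36 × α + 0.64 × β and compare it with −25.5 kcal/mol. The β form should land around −26. Galactose needs its own anomer populations.

Fifth, because glucose barely evaporates and its reference is shaky, I want supporting checks. It should make about 11 hydrogen bonds to water, counted within 3.5 Å and above 145°, with donor lifetimes near 8 ps. Diffusion at 0.1 mol/kg should be about 6.6 × 10⁻¹⁰ m²/s after finite-size correction.

Finally, I'll choose between the galactose sets using independent data, starting with our diffusion measurements. Shell structure hardly changes, so it can't decide. If the data can't either, I'll report both. My handover will warn that full quadrupoles worsen diffusion in concentrated glucose, so anything above about 0.5 mol/kg needs fresh validation.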